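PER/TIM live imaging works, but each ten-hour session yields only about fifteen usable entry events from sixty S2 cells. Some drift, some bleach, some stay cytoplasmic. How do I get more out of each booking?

Your biggest gain will probably come from imaging more fields, less often. Entry takes tens of minutes, so a frame every ten minutes is usually enough for timing it. With a motorised stage, 15 to 20 positions at 40x should give you a few hundred cells, which helps even at your present success rate.

First, tally the reasons for the 45 losses in your last movie, then tackle the largest group.

- For drift, check whether cells move together or individually. If the whole field moves or blurs, use hardware autofocus, clamp the dish and allow 30 to 60 minutes for equilibration. If cells wander, settle them for an hour on glass coated with 0.5 mg/ml concanavalin A.
- For bleaching, use 2 by 2 binning, lower excitation and one to three planes. Focus in transmitted light, and if you use CFP, image it less often, since that excitation is harder on cells.
- For cells that stay cytoplasmic, choose moderate expressers with both proteins clearly present, and set those criteria in advance. A single plasmid carrying both genes, or a stable line, helps if expression is mismatched. Keep the dish humidified and near 25°C.

On the next run, leave a few positions unilluminated until the end and keep a sister dish in the incubator. More entry in the unilluminated fields points to phototoxicity, while more entry only in the sister dish points to stage conditions. Poor entry everywhere implicates the cells or induction. If induction is fine, try co-transfecting full-length importin α1, which imports PER/TIM and seems scarce in some S2 sublines. It can also bring entry forward, so start imaging earlier and keep an empty vector control.

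You can also reclaim the waiting time. If your earliest events come four hours after induction, induce about three hours before the booking, so the session catches late cells too. Staggering induction across a chambered coverslip lets you image two batches in turn.

If you have no motorised stage, try a high-NA 20x objective for a larger field, and get population timing from a fixed time course.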